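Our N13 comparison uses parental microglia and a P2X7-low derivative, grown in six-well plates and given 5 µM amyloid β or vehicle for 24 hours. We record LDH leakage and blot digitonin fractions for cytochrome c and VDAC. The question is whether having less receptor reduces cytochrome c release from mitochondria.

A quick cytosolic comparison could rank these lines backwards, because parental cells may export more cytochrome c in microvesicles.

1. Keep the medium even when LDH is low, since shedding needs no lysis.
2. Remove cells at 800 × g, pellet vesicles at 10,000 × g, and probe their cytochrome c, because export remains provisional.
3. Divide mitochondrial cytochrome c by VDAC, if unaffected by treatment, to obtain the loading-corrected value m.
4. Compare the lines by 100 × (1 − m_treated/m_vehicle), using each line's own control. This loss includes exported protein.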